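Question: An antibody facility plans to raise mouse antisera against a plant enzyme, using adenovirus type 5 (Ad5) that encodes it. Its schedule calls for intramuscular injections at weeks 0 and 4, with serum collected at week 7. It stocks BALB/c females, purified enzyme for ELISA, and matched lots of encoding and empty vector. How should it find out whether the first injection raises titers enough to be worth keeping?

Model answer: Valuing one step of a sequence means choosing something to put in its place. The closest imitation is tempting, but a substitute that retains part of the treatment can alter how later steps perform. It then no longer represents leaving the step out.

The tempting substitute here is empty Ad5. It lacks the enzyme gene but still immunizes against the particle needed at week 4. In mice, such exposure usually diminishes or eliminates antibody and CD8 responses to the encoded antigen. Controls would probably make poorer serum than mice injected only once, and the facility could keep paying for an injection that adds little. Empty vector is therefore not a neutral comparator. Because findings differ between laboratories, and antibodies sometimes increase, the facility should measure the direction for itself.

It should randomize mice to vaccine then vaccine (A), buffer then vaccine (B), empty vector then vaccine (C), and buffer twice (D), matching dose, route and timing. D supplies the assay background, and anti-Ad5 antibodies confirm that the first exposure took.

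Using mean log titers, C − B estimates the vector's effect and needs a two-sided test and a confidence interval. A − C isolates the antigen's contribution. The decision to keep the first injection should rest on their sum, A − B.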